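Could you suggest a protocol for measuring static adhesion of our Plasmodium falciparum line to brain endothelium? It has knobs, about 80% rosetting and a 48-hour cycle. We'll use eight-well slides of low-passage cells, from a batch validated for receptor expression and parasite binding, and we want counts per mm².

Most people would worry that the endothelium has lost its receptors, but your validation covers that. I'm more interested in what is already attached to your parasites, because occupied surfaces can look inert in binding assays. Some antibodies barely detect the abundant serum protein C1r, probably because its partners enclose it.

Your rosettes probably enclose mature infected cells too, so the usual hour with trophozoites could make an adhesive line look negative. Magnetic purification only leaves the infected cells aggregating with each other.

Let them settle before they can rosette. Add unpurified rings at 5% parasitemia and 1% hematocrit, without heparin, and coculture overnight. They hold on weakly, so prop the slide upside down in warm, bicarbonate-free RPMI for 30 minutes while loose cells sink away. Experience varies among labs, so check the benefit against trophozoites given the same wash.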